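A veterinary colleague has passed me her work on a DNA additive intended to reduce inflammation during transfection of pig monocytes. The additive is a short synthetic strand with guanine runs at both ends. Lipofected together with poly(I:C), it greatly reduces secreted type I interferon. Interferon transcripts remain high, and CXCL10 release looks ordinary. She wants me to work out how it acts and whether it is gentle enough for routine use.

The CXCL10 result tempts me to call it gentle, but that chemokine can continue to be made while most translation stops and viability falls. Human THP-1 cells behave this way with transfected G-rich DNA. I have no direct evidence for pigs, so the gap between interferon mRNA and protein needs testing in her cells.

I'll order a control with the terminal guanines changed to thymines and use it at equal mass alongside poly(I:C). I also need untreated wells, viability measurements and several additive batches, since batches can differ.

Most of my effort goes into ribosome loading. Roughly eight hours after lipofection, I'll add cycloheximide to 100 µg/ml, layer cytosolic lysate onto 10–50% sucrose, centrifuge, and trace absorbance at 254 nm. Shrinking polysome peaks would reveal a general shutdown.

I'll divide each gradient into four fractions and put the same amount of foreign RNA into each before extracting, to correct for uneven recovery. After RT-qPCR, I'll compute 2^(Ct_spike − Ct_target) and express it as a proportion of that transcript's total. CXCL10 gaining in heavy fractions while IFNB1 retreats to light ones would explain her ELISAs. I'll stay with endogenous messages, because reporters bearing CXCL10 untranslated regions can miss this.

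If cells are too scarce, I'll label with 1 µg/ml puromycin for ten minutes at six hours and normalize the immunoblot to total protein. That won't resolve individual transcripts. Phospho-eIF2α and phospho-S6 are no substitute, since both can stay unchanged during shutdown.

Three other explanations need checking. For retention, I'll assay lysates beside a brefeldin A control. For poor delivery, I'll complex the nucleic acids separately. For early CXCL10 production, I'll add cycloheximide at successive times, and similar losses of both cytokines would count against it.

Any rescue gets mRNA and puromycin readouts, because caspase inhibition can restore secretion without repairing translation. If translation is intact, I'll pursue secretion, protein stability and assay interference. Her recommendation will rest on the translation and viability measurements.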